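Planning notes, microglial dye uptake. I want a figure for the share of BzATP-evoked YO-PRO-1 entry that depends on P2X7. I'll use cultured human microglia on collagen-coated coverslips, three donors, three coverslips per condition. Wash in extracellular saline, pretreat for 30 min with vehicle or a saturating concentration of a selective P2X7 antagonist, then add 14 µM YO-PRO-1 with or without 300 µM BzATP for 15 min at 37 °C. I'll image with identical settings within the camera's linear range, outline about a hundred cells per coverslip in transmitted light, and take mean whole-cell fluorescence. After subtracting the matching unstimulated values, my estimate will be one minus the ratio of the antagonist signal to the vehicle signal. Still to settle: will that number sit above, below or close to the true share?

What my camera records is YO-PRO-1 bound to nucleic acids, since free dye is nearly dark. The signal therefore reflects accumulated entry by any route. Subtracting the matching unstimulated values removes autofluorescence and basal uptake, and outlining in transmitted light keeps me from choosing only bright cells. If P2X7 contributed nothing, the antagonist would leave the evoked signal intact and my estimate would be zero. Entry through another BzATP-sensitive receptor would correctly remain in the residual.

Could BzATP rupture cells and let dye flood in? A few very bright dead cells can move a mean. However, background death is covered by the subtraction, and damage downstream of P2X7 is still P2X7-dependent entry, although I couldn't call it pore permeation. Substantial lysis is also unlikely after only 15 minutes in cells that haven't been deliberately primed. I can look for ruptured cells while outlining, but I don't expect them to shift the answer.

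I also wonder whether nucleic acid binding could saturate, which a linear camera wouldn't prevent. That would compress the vehicle signal and lower my estimate. Although 14 µM is a generous concentration, cells contain a large reservoir of binding sites, and entry of this bulky dye through an intact membrane is likely to remain limiting over this interval. As a rough illustration, if the true share were 90 percent and the vehicle signal were compressed by a fifth, I would still calculate 87.5 percent. It would take severe saturation to mislead me, and nothing here points to that.

I expect my number to sit close to the true share. I'll keep the antagonist present during stimulation, calculate the ratio within each donor, and report it as the P2X7-dependent share of entry evoked by 300 µM BzATP over 15 minutes.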